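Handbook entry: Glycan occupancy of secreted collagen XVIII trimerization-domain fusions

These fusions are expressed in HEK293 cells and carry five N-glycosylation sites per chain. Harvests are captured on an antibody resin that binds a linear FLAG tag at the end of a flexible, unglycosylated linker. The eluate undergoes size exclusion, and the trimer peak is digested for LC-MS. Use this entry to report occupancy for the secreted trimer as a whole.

1. Note what the resin recognizes. Antibodies that depend on conformation or glycans can select a subpopulation and inflate occupancy even at distant sites. This one binds a linear tag independently of both, so use the preparation as it is.
2. Check the peak on a native gel, because the result should describe trimers.
3. Divide each site's glycosylated signal by its glycosylated plus unglycosylated signal to obtain the occupied fraction.
4. Report these values for secreted trimer, naming the purification route so that readers know what was sampled. No second purification is needed.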